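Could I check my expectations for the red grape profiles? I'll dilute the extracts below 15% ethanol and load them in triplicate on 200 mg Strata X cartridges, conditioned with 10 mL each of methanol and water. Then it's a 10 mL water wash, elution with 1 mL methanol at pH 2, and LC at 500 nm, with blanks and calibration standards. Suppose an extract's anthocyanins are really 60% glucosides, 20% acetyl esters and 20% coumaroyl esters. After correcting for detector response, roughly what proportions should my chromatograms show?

Let's follow the three classes through the cartridge. Glucosides are the most polar, acetyl esters bind more strongly, and coumaroyl esters bind most strongly, because their extra aromatic ring interacts with the aromatic polymer. We only get 60:20:20 back if all three are recovered equally.

We could lose glucosides during loading or washing, but Strata X retains them well, and with diluted ethanol and a modest load that loss should be small.

Elution is the tighter step. A 200 mg polymer bed holds very roughly half a millilitre of liquid, and ours is wet from the wash. Part of our 1 mL therefore displaces and mixes with water, and part stays in the bed. We are eluting with only about two bed volumes, where a few millilitres would be usual. Acidified methanol is a strong eluent, but we are probably stopping while pigment is still emerging, and that tail will be richest in coumaroyl esters.

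How unequal must recovery be to matter? If, for illustration, we recover 85% of glucosides, 75% of acetyl esters and 50% of coumaroyl esters, we get 51, 15 and 10 parts, which normalises to 67:20:13. A gap of that order is plausible at this volume. Triplicates could agree closely on the biased result, and standards injected directly would correct detector response without correcting this loss.

So we should expect glucosides to be overrepresented and coumaroyl esters underrepresented, as a rough estimate 65–70% glucosides, 18–20% acetyl esters and 10–15% coumaroyl esters. The exact shift needs measuring. We should collect successive 1 mL fractions from one cartridge, analyse each, and compare their sum with the extract injected without cleanup. Then we can adopt the volume that completes coumaroyl recovery, probably 2–4 mL, which should bring the profile close to 60:20:20.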